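An average over unlike parts may describe none of them. In blood-vessel cells, a weak ligand can activate the receptor TIE2 only where cells touch. A whole-cell blot barely changes, probably because inactive receptor elsewhere swamps the signal.

Likewise, a catalogue of unstable yeast RNAs includes entries that fail its defining test, accumulation when a degrading enzyme is lost. These possibly misfiled entries distort the class's average DNA-packaging profile. Both problems become visible on separating the parts.

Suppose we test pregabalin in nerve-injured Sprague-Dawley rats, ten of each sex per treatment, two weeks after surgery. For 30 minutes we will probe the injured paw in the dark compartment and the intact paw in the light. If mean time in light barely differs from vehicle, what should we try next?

That mean also blends populations, and one with no response would mute the other. Rats that never develop avoidance resemble both the inactive receptor and the entries failing their test. In mice, thin evidence shows that females can fail where males succeed, with similar total time in light. The cause is unknown, and in rats this is only a suspicion, but it could make an effective dose look useless. Before raising the dose:

1. Calculate each rat's percent time in light in five-minute bins, and subtract first from last.
2. Confirm that vehicle animals shift toward the light within each sex, examining confidence intervals and individual curves.
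3. Compare drug and vehicle shifts where controls pass. Pool only if both sexes pass and agree.
4. Record a failing sex as inconclusive, and pilot stronger or more frequent stimulation for it.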